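Dear student,

A rat that eats one gram with two still in its gut is as full as one that eats three from empty. Divide the same subsequent wait by meal size, and the first rat seems three times as satiated. The ratio assumes away the leftovers.

Similarly, plastic beads often take up a pollutant in an early rush before slowing down. Fit one exponential from zero and the rush inflates the rate constant, sometimes reversing the ranking of two materials. In both cases, something omitted is booked to the quantity being estimated.

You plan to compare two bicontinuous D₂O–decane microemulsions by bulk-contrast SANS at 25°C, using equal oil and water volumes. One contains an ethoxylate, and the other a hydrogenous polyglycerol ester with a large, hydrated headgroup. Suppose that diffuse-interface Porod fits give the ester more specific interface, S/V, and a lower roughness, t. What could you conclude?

You too would be applying one fixed form to unlike things, and its error won't cancel if it omits more from one of them. Your form is a single smeared step. The counterpart of the leftovers or the rush would be scattering from a headgroup layer, which could falsely make the ester seem both smoother and more efficient.

Bulky sugar headgroups can bias t down and S/V up, probably in this way. For polyglycerol it is only a suspicion, so test it. Constrain each background independently and see whether q⁴exp(q²t²)I reaches a plateau. Then use each peak's period d to calculate (d/2)(S/V)/[φ(1−φ)], with φ = 0.5. A real gain in area should shorten d and leave this near 6–7, whereas a higher value suggests inflation. Report the ester's values as apparent if it has a plateau, and otherwise withhold them and compare periods.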